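When a product isn't cleared, its removal can matter more than its production. I've been reading about platinum and nickel electrodes whose glucose signal dwindles from scan to scan, possibly because gluconate stays attached. Positive cleaning voltages are tempting, but mild ones make matters worse, while a gentle negative hold helps. The general idea is to examine the exit before driving a process harder.

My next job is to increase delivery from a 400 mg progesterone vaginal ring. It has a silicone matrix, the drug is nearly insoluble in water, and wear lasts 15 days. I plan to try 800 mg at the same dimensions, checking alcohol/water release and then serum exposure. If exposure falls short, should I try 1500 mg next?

I would be strengthening a source whose output has little room to disperse, and lingering output can stall supply. Dissolved progesterone is my gluconate, though it sits in under a millilitre of fluid and I have no cleaning step available. The bath would promise an increase that wearers wouldn't receive.

Above some loading, release in the body flattens, probably because that fluid saturates even with absorption continuing. So before making anything heavier, I'll see whether aqueous curves overlap, which would warn of a ceiling. I'll assay residual drug in worn rings of both strengths, and fit each its own factor for slowing the sink curve to match. If both lose the same mass, I'll provisionally predict that mass for 1500 mg too.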